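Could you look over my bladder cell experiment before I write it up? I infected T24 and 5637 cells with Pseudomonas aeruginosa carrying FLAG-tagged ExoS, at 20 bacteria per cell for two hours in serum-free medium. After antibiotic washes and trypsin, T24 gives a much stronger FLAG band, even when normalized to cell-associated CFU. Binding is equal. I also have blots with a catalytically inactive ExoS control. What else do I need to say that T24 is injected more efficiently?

You most need to know how many bacteria are inside each line. Equal binding can conceal a severalfold difference in uptake, even for Pseudomonas. Whatever ExoS those internal bacteria contain or secrete escapes trypsin, and your CFU denominator lumps them in with the attached ones.

First, seed chamber slides and repeat your two-hour, serum-free infection at the same dose. Stop a second set earlier, before the cells round up.

Second, add an anti-Pseudomonas surface antibody to unpermeabilized cells. Then fix, permeabilize and restain the bacteria in a different color, including FLAG and actin stains. External bacteria will carry both bacterial labels, and internal ones only the later label.

Third, count each kind in around 150 cells per condition, drawn from independent infections. Look for FLAG accumulating around internal bacteria, which would suggest they are secreting there.

Fourth, put three T24/5637 ratios side by side: FLAG signal, internal bacteria per cell and external bacteria per cell. If the first two agree, uptake could explain your result. Please don't just divide FLAG by the external count, as the internal contribution would still be there.

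Fifth, do all this for your inactive control and any treatments. ExoS alters uptake, so you cannot borrow counts between strains. Plot FLAG against uptake and ask whether the gap closes in conditions where the lines internalize equally.

Finally, examine the RalA mobility shift in your active ExoS samples. If 5637 shifts as much or more, your band may be a poor guide to effector reaching its substrates.

Should uptake prove similar or negligible, your injection claim is reasonable. Should FLAG follow uptake, say that T24 has more cell-associated ExoS and internalizes more bacteria. That is only a correlation. It won't give you a correction factor, reveal how much ExoS remains within bacteria or rule out some extra surface injection.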